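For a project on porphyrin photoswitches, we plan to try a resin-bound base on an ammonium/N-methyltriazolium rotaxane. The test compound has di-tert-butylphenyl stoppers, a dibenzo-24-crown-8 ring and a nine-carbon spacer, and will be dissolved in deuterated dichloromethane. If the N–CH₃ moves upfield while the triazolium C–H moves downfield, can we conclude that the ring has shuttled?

You'd be reading one compound by a pattern established in others, which misleads when they differ in something that the pattern depends on. Your project makes that worth asking about. A porphyrin flexibly tied to the crown turns the methyl response into a downfield shift of about 0.6 ppm, probably because it folds over the triazolium in the protonated state and is displaced on switching.

For that to happen, the ring needs a large aromatic pendant. Yours is plain dibenzo-24-crown-8, so this compound belongs to the very class that the conventional pattern describes. The arriving crown's benzene rings shield the methyl, while its oxygens hydrogen-bond to the C–H. If you see those two changes, report that the resin switches your rotaxane.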